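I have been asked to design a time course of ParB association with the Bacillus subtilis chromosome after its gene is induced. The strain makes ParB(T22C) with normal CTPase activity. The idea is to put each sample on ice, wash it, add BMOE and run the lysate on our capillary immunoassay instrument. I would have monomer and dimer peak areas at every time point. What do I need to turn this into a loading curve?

The dimer peak comes from gates that are closed when BMOE reaches the chilled cells. CTP hydrolysis keeps those rare, even when ParB is well localized at parS. A capillary changes only the detection, so I would still be making loaded protein look unloaded.

I can't fix that with E78Q. It gives strong dimers even without the strong parS sites, yet localizes less well.

So I will keep this allele and take each time point for anti-ParB ChIP-qPCR at parS, a flanking position and a distant locus. I will also image foci in a matching fluorescent strain.

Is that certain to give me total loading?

No. It gives local enrichment and does not count all DNA-bound ParB. Before comparing totals I need ChIP-seq peak widths. If they change over time, summing background-subtracted signal across each whole region is worth trying as a relative measure.

Peak areas would qualify only if they separated with and without parS and then tracked ChIP. I am building the curve from ChIP and calling it enrichment.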